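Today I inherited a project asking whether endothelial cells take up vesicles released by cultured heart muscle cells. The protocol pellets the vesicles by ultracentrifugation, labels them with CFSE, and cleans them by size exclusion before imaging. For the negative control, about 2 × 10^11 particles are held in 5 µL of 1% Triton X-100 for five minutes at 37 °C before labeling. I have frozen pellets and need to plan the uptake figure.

Above all, I need to establish that the detergent destroys the particles and the column removes their remains. CFSE reacts with protein amines, and the column sorts by size, so surviving vesicles, co-pelleted aggregates, or clumps formed after lysis could all give puncta. With untreated signal at 100, I should be ready for a control near 100.

First, I will check the detergent supply. A microliter of 1% Triton holds about 10^16 molecules, and a 100 nm vesicle has roughly 10^5 lipids. Detergent per lipid is therefore about 10^11 × microliters / particle count. Ours is two or three, which may be marginal, so I will pilot larger volumes and longer incubations.

Second, and most important, I will compare treated and untreated eluates by particle counting, fluorescence, and electron microscopy. Surviving bilayers mean incomplete lysis. Fluorescent particles without bilayers suggest aggregates and would justify a density gradient.

Third, I will run buffer, dye-only, and identically processed unconditioned medium to test autofluorescence, dye carryover, and serum particles. All three could be dark while cell-derived aggregates remain in my sample.

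Fourth, I will dose equal eluate volumes from equal starting material, since matching particle counts would conceal any loss. A dilution series will show whether I could detect a substantial drop.

Fifth, I will measure fluorescent area above a threshold set from the blanks, excluding large autofluorescent debris. The residual is 100 × (treated − dye-only) / (untreated − dye-only), with a confidence interval across independent preparations.

A low residual supports a detergent-sensitive source. A high one neither establishes nor disproves vesicle uptake, and I would report cell-associated CFSE-labeled material. A nonsignificant difference could still hide a partial reduction.

The direct evidence comes from one tumor vesicle source in a variable assay, and these checks are reasoned precautions rather than validated fixes. Purer material, stronger lysis, or detergent after labeling may behave differently.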